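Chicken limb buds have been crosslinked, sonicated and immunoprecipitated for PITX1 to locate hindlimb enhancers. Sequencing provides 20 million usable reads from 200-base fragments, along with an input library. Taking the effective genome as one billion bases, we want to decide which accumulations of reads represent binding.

Background fragments land approximately at random, so coverage is modeled as Poisson. Its genome-wide mean is reads × fragment length / genome size, here 4. Because recovery varies regionally, MACS2 uses λ = max(genome-wide mean, local rates). Local rates come from the scaled control when supplied, and otherwise from 10 kb of surrounding ChIP.

Imagine an unbound region whose ChIP background is 12, while the input suggests 4. A pileup of 16 is ordinary under λ = 12 but highly significant under λ = 4. Thus a control can create peaks, potentially outnumbering the real ones.

The procedure follows. Fragment length affects both coverage and λ, so fix it with `--nomodel --extsize 200`. Isolate the control's effect by calling with and without it at `-q 0.05`. False additions should barely exceed their flanks and carry motifs about as often as matched random regions, so examine the additions separately. If most look like that, use the no-control calls, excluding obvious input pileups. Otherwise retain the input.

This argument shows that the failure is possible. Only the comparison reveals whether your sample has it.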